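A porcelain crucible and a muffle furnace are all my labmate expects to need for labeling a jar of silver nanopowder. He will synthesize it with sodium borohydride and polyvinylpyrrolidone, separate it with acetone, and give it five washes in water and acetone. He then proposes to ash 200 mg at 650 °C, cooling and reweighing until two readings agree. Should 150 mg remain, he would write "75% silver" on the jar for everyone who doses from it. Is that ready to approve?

Review: The label could honestly say only "no more than 75% silver." Silver nanopowder made by this procedure contains sodium borate even after repeated washes. In a furnace, just as in a thermogravimetric analyzer, the salt gives up water and then stays with the metal. Matching readings show that mass loss has finished, but they do not identify the ash. Everyone relying on the label would add less silver than intended.

He should take an X-ray diffraction pattern of unheated powder. With Cu Kα radiation, silver has no peaks before about 38° 2θ, and earlier ones should be compared with two sodium borates, borax and tincalconite. If either turns up, ultrafiltration with water alone is worth trying first. It is not a proven cure, so he should rescan and watch for particle loss or clumping.

The essential change is to digest a weighed amount of the final powder in nitric acid and measure its silver by plasma emission. Approve the jar once it carries that assayed fraction and tells users to divide their desired silver mass by it.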